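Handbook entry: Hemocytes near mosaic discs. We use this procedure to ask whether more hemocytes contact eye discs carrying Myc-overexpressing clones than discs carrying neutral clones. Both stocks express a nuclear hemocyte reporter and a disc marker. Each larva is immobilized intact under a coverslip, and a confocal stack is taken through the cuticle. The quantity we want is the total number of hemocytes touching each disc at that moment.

1. Confirm that the stack came from an intact larva. With dissected discs, washing selects which cells get counted: skipping it leaves variable loose cells, three or four gentle 10-minute washes can reveal recruitment, and rough washing strips both groups. These discs stay inside the animal, so there are no washes to calibrate, and ordinary counting is right.

2. Match larval age and imaging settings, because both affect how many cells you see.

3. Code the files and define contact before scoring, so that expectations cannot decide borderline cases.

4. Count every hemocyte that meets the definition. Loosely attached cells belong in the count, because the question concerns total contact.

5. Compare genotypes with the larva as the replicate, since discs from one animal share its hemolymph. Report the difference with a confidence interval.

6. Repeat with an independent cross. Findings on recruitment and wash resistance are mixed across labs, so check any effect in our own stocks before building on it.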